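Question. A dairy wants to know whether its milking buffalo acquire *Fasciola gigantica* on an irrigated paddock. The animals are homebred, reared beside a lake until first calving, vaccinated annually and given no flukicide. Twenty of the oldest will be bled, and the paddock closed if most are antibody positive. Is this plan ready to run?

Model answer. The plan assigns a lasting signal to the place where it is measured, although the animals have lived elsewhere. Whenever a signal outlasts its acquisition, the latest location inherits the blame for earlier ones. Here, infection from the lakeside could close a harmless paddock.

In untreated cattle, *F. hepatica* acquired by heifers can apparently keep many cows seropositive for years, probably because a few flukes survive. For this host and fluke that is only a suspicion, but the plan cannot exclude it and is not ready.

Obtain numerical antibody levels across ages, with faecal egg counts. Declining levels and scarce eggs would suggest persistence, while sustained high levels and several shedders would suggest reinfection. Then follow uninfected, seronegative buffalo on the paddock through a transmission season. Seroconversion, with other exposures excluded, would justify closing it.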